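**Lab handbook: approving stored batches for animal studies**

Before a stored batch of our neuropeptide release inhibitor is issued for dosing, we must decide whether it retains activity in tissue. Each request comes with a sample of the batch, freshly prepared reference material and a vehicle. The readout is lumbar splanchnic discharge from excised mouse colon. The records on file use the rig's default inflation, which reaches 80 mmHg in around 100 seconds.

Do not approve or reject from those records. The default inflation shows no measurable dependence on substance P, so good and degraded batches can look alike.

1. Add atropine and nifedipine (10 µM each), so that contractions do not disturb the recording.
2. Inflate twice to 40 mmHg at 1 mL/h. This confirms stability while limiting early peptide release.
3. Assign separate colons to stored batch, fresh material, vehicle or 10 µM aprepitant, and maintain treatment throughout. Aprepitant checks substance P involvement, which matters because the evidence for this assay is limited.
4. Inflate once to 120 mmHg at the same rate, aiming for 10 minutes. This is the essential step, since it brings out a peptide-dependent share of roughly one third. Settle any rate adjustment in pilots, as compliance affects timing.
5. Calculate 100 × (discharge − resting discharge) / (peak increase in the second mild inflation), to correct for differences between recordings.
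6. Approve the batch if its reduction in curve area matches fresh material within a preset margin, with compliance unchanged. If aprepitant or fresh material fails to inhibit, repeat the assay, because it cannot judge the batch.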